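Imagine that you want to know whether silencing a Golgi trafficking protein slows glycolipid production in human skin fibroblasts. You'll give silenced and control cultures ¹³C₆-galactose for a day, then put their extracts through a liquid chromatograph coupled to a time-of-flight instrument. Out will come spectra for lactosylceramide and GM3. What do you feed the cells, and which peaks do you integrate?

You'll want to say one galactose, six mass units. But look twelve units up, because that's where most of the labeled lipid is. These cells label both hexoses, even with abundant glucose around, whatever instrument you own. Stop at six and you've overlooked more than two labeled molecules in every three.

You'll also want to starve them of glucose to help the tracer along. Resist that, since you could end up with less labeling. Put the galactose into standard DMEM with 25 mM glucose, integrate M+6 and M+12, and add them together.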